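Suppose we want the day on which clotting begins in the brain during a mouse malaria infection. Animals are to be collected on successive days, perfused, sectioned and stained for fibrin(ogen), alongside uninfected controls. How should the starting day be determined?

A section samples one instant, whereas a recording accumulates passing events. If coagula cross a field at rate r, watching for time t yields r × t sightings on average. In P. chabaudi-infected IL-10 knockouts, recordings catch such traffic on day 3 while perfused sections stay inconclusive. Thus the first positive section means only that clotting began by then.

Therefore, label fibrinogen fluorescently and record cortical vessels through thinned skull, under anaesthesia, for 15–45 minutes. Begin before day 3, and assign onset to the earliest excess over uninfected animals.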